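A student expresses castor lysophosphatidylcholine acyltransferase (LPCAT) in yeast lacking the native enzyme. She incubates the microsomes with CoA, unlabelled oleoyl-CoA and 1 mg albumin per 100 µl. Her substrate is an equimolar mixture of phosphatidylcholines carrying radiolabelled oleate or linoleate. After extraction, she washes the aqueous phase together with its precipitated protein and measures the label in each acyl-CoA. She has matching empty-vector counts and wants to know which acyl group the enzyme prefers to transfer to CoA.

**Question 1. When does counting only acyl-CoA give a misleading preference?**

It misleads when one product is destroyed before extraction. Yeast thioesterases rapidly hydrolyse ricinoleoyl-CoA, which albumin barely protects, so transferred ricinoleate appears almost entirely as free acid in the chloroform phase. An assay with that substrate needs free acid and acyl-CoA added together, with a CoA scavenger control to exclude phospholipase activity.

**Question 2. Does that concern affect her comparison?**

It does not, because her labelled groups are oleate and linoleate. Both form ordinary unsaturated C18 acyl-CoAs that remain recoverable with this much albumin. Castor makes ricinoleate in its seeds, but using a castor enzyme puts none into her tubes. She has also retained the protein, which carries most of the product.

**Question 3. How should she calculate the preference?**

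She should use her acyl-CoA counts as planned. For each group, she subtracts the empty-vector dpm and divides by its specific radioactivity to obtain nmol transferred. Because the substrates were equimolar, the ratio of those amounts gives the preference under her conditions.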